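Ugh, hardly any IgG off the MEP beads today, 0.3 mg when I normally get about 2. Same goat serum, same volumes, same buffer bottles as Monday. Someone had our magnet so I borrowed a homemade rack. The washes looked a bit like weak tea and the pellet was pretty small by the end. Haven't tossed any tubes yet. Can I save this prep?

Yes, probably. Tea-coloured washes and a shrinking pellet suggest the borrowed rack let beads escape, so most of your IgG should still be bound to beads in those tubes.

Put the washes and the depleted serum on your usual magnet until completely clear, or spin at about 2,000 g for five minutes. A brown pellet confirms bead loss. Pool the recovered beads with the remaining ones, wash twice in your normal wash buffer and elute as usual, neutralising promptly. If you can't do it today, refrigerate everything and keep the beads wet.

Clear today's eluate on the good magnet too, since stray beads inflate the A280. Measure both eluates, and check them on a gel before pooling if purity matters.

If the yield is still low, some IgG may have stayed unbound. Re-equilibrate the beads, or take fresh ones, and repeat the binding with the saved serum and first wash. Should that give little, run the serum, washes and a few beads boiled in sample buffer on a gel to find the IgG. Keep every tube until then.

If you're stuck with that rack again, give it several times longer, make sure the tube sits right against the magnet, and check the liquid against white paper before removing it.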